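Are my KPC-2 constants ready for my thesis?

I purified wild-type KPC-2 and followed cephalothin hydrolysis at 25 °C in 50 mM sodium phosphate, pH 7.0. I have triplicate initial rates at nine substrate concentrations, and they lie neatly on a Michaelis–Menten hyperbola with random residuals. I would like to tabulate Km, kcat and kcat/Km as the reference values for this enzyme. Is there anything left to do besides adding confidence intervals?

Best answer: Remeasure in dilute HEPES first. Phosphate is a competitive inhibitor of KPC-2, probably because it sits in the pocket that binds the substrate's carboxylate. Its Ki is about 7 mM, and Km,app = Km × (1 + [phosphate]/Ki). Your 50 mM therefore predicts a Km roughly eight times too high and a kcat/Km correspondingly too low, with kcat little changed. Competition leaves the curve hyperbolic, so your residuals cannot warn you. Don't simply divide by eight, as the actual bias depends on conditions.

For 500 mL of replacement buffer, dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at 25 °C. That gives 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Keep the HEPES dilute, since it also raises Km at high concentration, and hold phosphate carried in from stocks below about 0.5 mM. Include lower cephalothin concentrations than before, because Km should drop.

Then test for interference:

1. Prepare each buffer you want to assess at 10, 25, 50 and 100 mM, all at pH 7.0.
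2. Calculate I = ½Σcz² from the concentration and charge of every ion, including counterions. Add NaCl to equalize I, because salt alone changes rates.
3. Collect replicated saturation curves in every solution.
4. Fit each series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is the buffer concentration. Compare this with mixed inhibition using an extra-sum-of-squares F-test.
5. Look at the separate fits as well. A climbing Km with a steady kcat indicates competition, and your working concentration should be well below Ki.

Tabulate the HEPES constants with the full recipe. Your existing numbers can appear as apparent values in 50 mM phosphate, for comparison with work that used the same buffer and salt.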